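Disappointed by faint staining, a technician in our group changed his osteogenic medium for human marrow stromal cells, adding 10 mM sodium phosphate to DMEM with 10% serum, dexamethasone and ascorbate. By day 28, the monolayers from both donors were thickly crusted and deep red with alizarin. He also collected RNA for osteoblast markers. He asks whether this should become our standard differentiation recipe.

His medium holds roughly 2 mM calcium and 11 mM phosphate, a product above 20 mM². Precipitation becomes possible beyond about 5.5, and matrix inhibitors tolerate only some excess. Expect phosphate-heavy deposits, less collagen synthesis, and depressed osteocalcin and osteopontin.

Direct dosing is sound, but he should add just 3 mM, for a product near 8. A hundredfold dilution of sterile 0.3 M sodium phosphate, pH 7.4, provides this. He should feed twice a week for 28 days and keep induced, unsupplemented wells as RNA controls. Switching to β-glycerophosphate would let donor, culture stage and medium changes govern the phosphate level, and with it the markers.

To judge the crust, he needs its composition, since alizarin and infrared spectra may both look convincing. Have him scrape Tris-saline-washed, fixed layers into 1 M HCl, leave them two days at 37 °C, spin, and quantify calcium (cresolphthalein complexone) and phosphate (malachite green). A molar ratio near 1, against bone's 1.63, points to precipitation.

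These doses have limited support and mixed replication, so he should run both with our serum before we standardize.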